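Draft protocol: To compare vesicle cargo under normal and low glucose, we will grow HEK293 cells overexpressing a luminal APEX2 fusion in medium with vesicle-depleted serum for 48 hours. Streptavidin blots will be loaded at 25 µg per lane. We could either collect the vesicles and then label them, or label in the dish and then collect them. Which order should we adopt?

Comments: Unequal vesicle yields are the obvious concern, but loading equal protein broadly allows for those. More important is that one order runs the reaction while its targets are thinly dispersed in culture fluid. Such targets can escape detectable labelling even as nearby cells react well. Dilution is the likely reason, though interference by cells or medium may contribute. Labelling in the dish should therefore leave both glucose conditions essentially blank, hiding any cargo difference. Take the first order, and label the vesicles as a pellet.

1. Withdraw the medium before adding reagents, and clear it at 300 × g for 10 minutes, then 2,000 × g for 20.
2. Ultrafilter about tenfold and pellet with polymer.
3. Cover the undisturbed, unlysed pellet with 500 µM biotin-phenol for 30 minutes, then give 1 mM H2O2 for one minute.
4. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide.
5. Lyse with quenchers present, and blot beside no-peroxide pellets from both conditions.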